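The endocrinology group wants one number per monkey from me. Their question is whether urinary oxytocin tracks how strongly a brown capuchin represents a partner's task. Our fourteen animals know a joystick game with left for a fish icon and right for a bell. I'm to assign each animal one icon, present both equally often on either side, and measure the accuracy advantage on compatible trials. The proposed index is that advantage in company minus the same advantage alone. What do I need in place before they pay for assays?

Everything hangs on the term I'm subtracting. Capuchins that know only two-choice trials respond on nearly all solo trials, so they get 50% whether the trial is compatible or not. I'd be subtracting an automatic zero, and oxytocin would be correlated with the whole joint effect under a social label. After go/no-go training, capuchins show a compatibility effect by themselves.

The picture is mixed across labs, so I'll start by listing each animal's absolute solo accuracy and go and no-go response rates. Any that respond clearly more to their own icon can have their solo effect estimated directly. I expect most to be near 100% on both, and those get this schedule:

1. I present icons centrally for 20 forced trials, 10 per icon, followed by 40-trial blocks. A correct push or correct wait earns one 45 mg pellet, and an error costs a 5 s timeout.
2. I raise the response window in steps from 1 s to 5 s, moving on after two consecutive blocks at 80% or better.
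3. Ahead of each test, I give 20 forced trials and then 10-trial blocks until 8 are correct.
4. I run 40 balanced trials with lateral icons and withholding rewarded, plus 40 with it unrewarded, varying the order. That covers the joint task's reward pattern.
5. I confirm selective withholding at test and fit a binomial mixed model of accuracy, with subject as a random effect. Withholding on about a third of no-go trials and few go trials is a realistic outcome.

The resulting solo effect may come from the joystick movement itself, or retraining could create it through carried-over left-right associations or extra practice in one direction. So a shrunken index won't prove the earlier joint effect nonsocial.

I'll ask the group to keep the urine frozen until the solo testing is finished. They'll get indices only for selective withholders, each with absolute accuracy and withholding rates attached.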